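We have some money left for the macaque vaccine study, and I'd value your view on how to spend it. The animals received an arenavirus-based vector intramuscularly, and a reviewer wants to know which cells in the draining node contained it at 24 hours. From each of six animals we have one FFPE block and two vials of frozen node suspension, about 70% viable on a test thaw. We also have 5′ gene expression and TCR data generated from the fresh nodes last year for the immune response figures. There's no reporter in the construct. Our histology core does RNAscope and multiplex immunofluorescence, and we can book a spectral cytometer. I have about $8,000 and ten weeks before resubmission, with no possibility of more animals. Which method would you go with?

I'd use RNAscope with immunofluorescence on the FFPE blocks. It needs no reporter, shows where the positive cells sit, and includes the sinus macrophages, dendritic cells and stroma that are often lost during dissociation and freezing.

First, though, if last year's 5′ data came from these 24-hour nodes, realign them to macaque plus vector. Arenavirus RNAs aren't polyadenylated, but the standard oligo-dT primer still captures them, so a few days' work could identify candidate cell types and guide your antibody panels. Add NP, GP, L, Z and the transgene as exons on the correct strands, then count cells with any vector RNA by type and animal, raising the threshold if empty droplets or lymphocytes show appreciable background. Sensitivity is uncertain in vivo, particularly for a non-replicating vector, so try one or two animals first. A negative result won't establish absence, especially if the cells were sorted for T cells.

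1. In week one, order a probe against your vector's NP mRNA, allowing three to four weeks if custom. Meanwhile, check each block with macaque PPIB and negative-control dapB probes on fresh 5 µm sections.
2. By week six, optimise two small panels, such as NP with CD169, CD163 and CD11c, and NP with CD20, CD3 and podoplanin. Test antibodies after the RNAscope pretreatment, since protease damages some epitopes. Include unexposed macaque node and, if possible, a fixed pellet of vector-exposed cells.
3. In weeks seven and eight, stain three levels per animal and score whole sections in QuPath, reporting positive cells by type and location for each animal. That leaves two weeks for repeats and writing.

I'd provisionally allow $2,500 for probes and reagents, $1,500 for antibodies and $3,000 for core time, keeping $1,000 back. Get the core's quote now.

Describe the cells as vector RNA-positive, because macrophage signal can reflect uptake alone. NP or antigen staining would strengthen the case for expression.

Keep the vials as your fallback. If the blocks have poor RNA, sort the main populations and run NP RT-qPCR. I'd choose spectral cytometry only with an already validated NP antibody, as rare positives will be hard to trust at 70% viability.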